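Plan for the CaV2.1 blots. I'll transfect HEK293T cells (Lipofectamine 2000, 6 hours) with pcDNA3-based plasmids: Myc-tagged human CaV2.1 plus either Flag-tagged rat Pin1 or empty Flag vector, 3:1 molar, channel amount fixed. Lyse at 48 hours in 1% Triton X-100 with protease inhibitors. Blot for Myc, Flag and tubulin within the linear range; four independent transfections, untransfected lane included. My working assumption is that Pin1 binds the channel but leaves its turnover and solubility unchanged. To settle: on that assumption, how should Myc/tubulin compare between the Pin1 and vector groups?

The Myc signal reflects how much channel is made, how quickly it is removed and what fraction is extracted. The assumption fixes turnover and solubility, so a difference would have to arise mainly from synthesis.

One possibility is competition between the plasmids. Both groups receive the same amount of channel plasmid and the same molar amount of a second CMV-driven plasmid, so promoter competition and replication in HEK293T cells are closely matched. The Pin1 insert is only about 0.5 kb and barely changes the total DNA mass. The empty vector does not match the burden of translating Pin1, but this is a small, soluble protein of about 18 kDa, encoded by a quarter of the plasmid molecules. It also does not compete for the membrane insertion machinery that the channel needs. A slight reduction in channel synthesis is possible, but a substantial one is unlikely at this ratio.

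Pin1 also acts on transcriptional regulators and could alter CMV promoter output or cell growth. To change the answer, that effect would need to exceed the ordinary variation between transfections and blots, roughly 20 to 30%. The cells already contain endogenous Pin1, and nothing here gives a strong reason to expect a shift of that size. Channel mRNA or a CMV-driven reporter would be a useful follow-up if a difference appeared.

Triton may recover only part of this large membrane protein, but with solubility unchanged it should recover the same fraction in both groups. Binding by Pin1 will not mask the Myc epitope on a denaturing blot.

Myc/tubulin should therefore be about the same in the two groups, giving a Pin1-to-vector ratio near 1 within experimental scatter. Flag-Pin1 should appear only in the Pin1 lanes, and the channel band should be absent from the untransfected lane. Binding alone gives no reason for channel abundance to change.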